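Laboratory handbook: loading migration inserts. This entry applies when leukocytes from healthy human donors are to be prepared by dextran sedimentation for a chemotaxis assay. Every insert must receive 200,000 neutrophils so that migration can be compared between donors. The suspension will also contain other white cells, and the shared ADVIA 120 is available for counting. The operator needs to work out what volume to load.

The analyser's neutrophil figure comes from peroxidase staining. Dextran isolation weakens that staining, so some neutrophils register as monocytes and trusting the figure overloads the inserts.

1. Record only total leukocytes per millilitre, because misclassification preserves the total.
2. Classify several hundred cells on a Pappenheim-stained cytospin of that suspension, because morphology needs no peroxidase. This step comes from laboratory practice rather than a quantitative comparison.
3. Multiply the total by the slide's neutrophil fraction to obtain neutrophils per millilitre.
4. Divide 200,000 by that concentration and load the resulting volume in millilitres.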